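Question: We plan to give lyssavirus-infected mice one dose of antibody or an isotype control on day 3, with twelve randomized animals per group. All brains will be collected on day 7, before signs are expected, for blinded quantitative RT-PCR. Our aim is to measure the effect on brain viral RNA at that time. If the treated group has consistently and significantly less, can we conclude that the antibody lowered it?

Best answer: An early reading after a short-lived treatment invites caution, since whatever is suppressed may grow back. Indeed, one antibody dose may merely put off disease in immunocompetent mice that look clear at first. Virus can rebound two to three weeks after dosing, and deaths can occur over two months after infection. Labs disagree here, and even the usual advantage of earlier dosing has a tentative exception, so check any survival claim over months for each dosing day.

That error, however, requires using the early reading to predict a later fate. Your question ends on day 7, and a relapse that would have come afterwards cannot change what the brain contained then. So yes, collect as planned and report that day-3 treatment reduced day-7 brain viral RNA.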